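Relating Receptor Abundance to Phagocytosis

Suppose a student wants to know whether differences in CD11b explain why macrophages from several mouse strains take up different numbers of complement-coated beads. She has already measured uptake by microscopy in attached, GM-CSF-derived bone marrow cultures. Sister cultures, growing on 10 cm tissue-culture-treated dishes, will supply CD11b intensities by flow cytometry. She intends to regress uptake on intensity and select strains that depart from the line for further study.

The regression assumes that cells in the cytometer retain the CD11b they had in the dish. These macrophages grip treated plastic so tightly that one is tempted to leave them in Accutase at 37°C. Doing so sacrifices part of the CD11b signal, probably through cleavage, and about half the cells may need scraping anyway. A strain that loses more signal would appear unusually efficient at uptake.

The student should therefore let a timer end the digestion and a scraper finish the harvest. She rinses with calcium- and magnesium-free PBS and applies 4 mL of room-temperature Accutase for ten minutes on the bench. She pipettes the freed cells into cold medium with 10% serum, gently scrapes the others into cold PBS, and combines them. After ten minutes at 300 × g and a wash, she stains with a viability dye included.

Support for this timing is modest, so she also scrapes parallel dishes after 15 minutes in EDTA on ice. For each strain, live-cell intensity after Accutase divided by that after EDTA should be near one. A shortfall exceeding replicate variation calls for briefer digestion or EDTA before any line is fitted.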